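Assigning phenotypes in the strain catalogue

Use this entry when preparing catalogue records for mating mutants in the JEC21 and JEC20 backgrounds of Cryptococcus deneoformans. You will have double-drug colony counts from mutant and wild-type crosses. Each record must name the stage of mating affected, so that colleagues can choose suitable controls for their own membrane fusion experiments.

Few colonies can come from a cross whose joined cells fuse normally. Removing KAR5 from both parents leaves about a third of the usual colonies with fusion of joined pairs intact, whereas removing PRM1 from both really does impair fusion. Counts alone would put them in one category.

1. Tag one parent with Nop1-GFP, so that transfer to its partner reveals fusion.
2. Spot mutant and wild-type crosses on V8 in the same session, to give them matching conditions.
3. After 24 hours, inspect about 100 tube-joined pairs per cross. Divide those fluorescent in both cells by all those inspected. This tests fusion without requiring later growth.
4. Do this for every low-count mutant, since how far the KAR5 pattern extends to other genes is uncertain.
5. Where mixing is normal, enter "fewer double-resistant colonies, joined pairs fuse normally". Give no cause, as poorer pairing and loss after fusion both remain possible.
6. List a strain as a fusion-defective control only when its mixing is below wild type.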